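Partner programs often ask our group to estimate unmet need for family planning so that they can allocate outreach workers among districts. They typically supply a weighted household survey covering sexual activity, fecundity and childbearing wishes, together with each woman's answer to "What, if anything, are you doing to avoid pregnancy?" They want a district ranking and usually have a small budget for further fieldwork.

The use item captures only what women volunteer, so unreported users can be misclassified as having unmet need.

1. Reinterview a random subsample in each district. Follow the open question by describing and asking about every unmentioned method, regardless of the first answer. Include implants and injectables, because their reported use can double in some places.
2. Use the past month throughout and record both answers, so that changes reflect prompting.
3. Calculate weighted changes in modern-only (M), traditional-only (T) and combined (C) use, counting withdrawal and periodic abstinence as traditional. Confirm that nonuse falls by ΔM + ΔT + ΔC to catch coding errors.
4. Report both counting rules, because they can disagree. The modern gain, ΔM + ΔC, tends to exceed the most-effective-method traditional gain, ΔT, and can rival the any-use gain, ΔT + ΔC.
5. Recalculate unmet need and the ranking under both answers, with confidence intervals, because uneven gains can reorder districts.
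6. Check gains locally by comparing interviewers and requesting insertion or injection dates. Evidence is mixed and prompts may cause overreporting, so never borrow a correction factor.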